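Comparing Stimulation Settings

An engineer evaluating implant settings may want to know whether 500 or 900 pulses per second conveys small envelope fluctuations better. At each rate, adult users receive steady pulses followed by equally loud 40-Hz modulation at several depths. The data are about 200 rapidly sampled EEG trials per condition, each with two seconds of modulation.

Base the comparison on the 40-Hz steady-state response. The cortical change response at modulation onset seldom survives below full depth, even when the envelope is encoded. Curves fitted to it can make both settings look equally poor or return no threshold.

Artifact removal must be verified separately for each rate, since leftover artifact could make one setting appear superior. Using the mastoid opposite the implant against Cz, interpolate across pulses before filtering. At 900 pulses per second, bridge from 100 µs before onset to 900 µs after, and adjust for the slower rate. Collect full-depth runs at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag in degrees against frequency, divided by 360, is the delay in seconds. Neural delays are 30–50 ms, while near-zero delays make that condition unmeasurable.

Next, discard the 5% of modulated segments with the largest peak-to-peak amplitudes and test the remaining complex 40-Hz coefficients with Hotelling's T². Compare the shallowest depths reaching p < 0.05 alongside their noise levels, because these are only upper bounds. Ranking settings this way is unvalidated, so confirm differences with listening tests.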